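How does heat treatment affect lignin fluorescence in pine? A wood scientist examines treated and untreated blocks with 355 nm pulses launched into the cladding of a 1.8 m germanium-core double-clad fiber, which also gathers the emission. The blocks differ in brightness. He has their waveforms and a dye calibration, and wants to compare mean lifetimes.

A quick whole-trace average would make dimmer blocks seem shorter-lived. The fiber emits in lignin's bands, mostly from its launch end, preceding wood emission by one round trip, here 18 ns. For integrated burst and wood signals B and W, the centroid shifts early by approximately 18B/(B + W) ns, which grows as W falls.

Eliminate B by starting at the dip between pulses and retaining five to seven lifetimes. After baseline removal, subtract the calibrated delay from that window's centroid. This separation is not widely tested, so check that a blank stays level throughout the window.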